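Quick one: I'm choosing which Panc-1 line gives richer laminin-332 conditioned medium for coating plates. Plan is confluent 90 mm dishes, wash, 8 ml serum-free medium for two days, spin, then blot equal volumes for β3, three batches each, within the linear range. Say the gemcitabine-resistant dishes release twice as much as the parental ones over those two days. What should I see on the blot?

I'll follow the protein from the dish to the band. Some laminin-332 is deposited under the cells and stays there, but your twofold figure concerns what is released, and that is the part you can collect for coating. The wash removes earlier protein and most serum, and both lines release into the same 8 ml for the same time, so twice the amount means twice the concentration.

Next comes the spin, which removes cells and debris while leaving soluble laminin behind in the supernatant. Some will stick to plastic, and some may be cleaved. To erase the difference, the resistant medium would have to lose half its β3 relative to the parental medium, and with identical handling I see no reason to expect that. The familiar processing of laminin-332 mainly affects α3 and γ2, so β3 is a sensible chain to follow. On a reducing gel it separates from its partners, which means the band reports β3 whether or not it was in a complete trimer, but nothing here suggests the lines differ in assembly.

Then I reach the loading. Could a stronger band just mean more cells in the resistant dishes? It could, since confluent dishes need not hold equal numbers. That would matter for a claim about secretion per cell, but you are choosing the richer medium, and a millilitre is equally useful however many cells made it. Equal volumes are the right comparison, and normalising to cell number would answer a different question.

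Within the linear range, I expect a β3 band at roughly 140 kDa in both, with about twice the background-subtracted intensity in the resistant lanes across your three batches. On that result, I would use the resistant line for the coating medium.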